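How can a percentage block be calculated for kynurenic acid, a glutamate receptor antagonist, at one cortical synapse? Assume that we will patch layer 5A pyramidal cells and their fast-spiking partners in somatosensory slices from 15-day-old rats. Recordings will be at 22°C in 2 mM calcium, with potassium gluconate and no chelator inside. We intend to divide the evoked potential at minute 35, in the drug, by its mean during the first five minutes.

Write the response as R(t) = A × g(t) × f, where A is its initial size, g(t) is its untreated change since presynaptic break-in, and f is the fraction spared by the drug. The proposed quotient equals f × g(late)/g(early), so it gives f only when g is constant.

At this rat connection, g climbs from one to nearly two over 20–30 minutes and then flattens, because the recorded pyramidal cell releases more transmitter. A true half block would therefore give about 0.5 × 2 = 1, which looks like no block.

To cancel g, put both measurements on the plateau. Verify its timing in about five untreated pairs held for 50 minutes. In each test, evoke two spikes at 10 Hz every 7–10 seconds for 30 minutes, confirm that the next 50–100 sweeps are flat, and add the antagonist. Give controls the same timing and stimulation.

Since late responses no longer represent A, report the first ten minutes separately. Calculate the block as 100 × (1 − drug response/plateau baseline).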